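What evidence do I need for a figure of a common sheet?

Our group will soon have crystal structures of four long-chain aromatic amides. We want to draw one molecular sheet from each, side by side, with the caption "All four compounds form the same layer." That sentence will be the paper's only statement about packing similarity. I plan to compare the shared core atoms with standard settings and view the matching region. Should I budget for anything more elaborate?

Your plan is enough for that caption.

More is required when someone wants to call whole crystals isostructural. With very anisotropic molecules, Mercury's default cluster of 15 can fit completely inside a double layer even though successive layers stack differently. XPac can also return 3-D similarity for a subset made of alternate molecules. In both cases the mistake is to stretch a partial match into a statement about the entire packing.

You are asserting only a common layer. Your four compounds could stack their sheets in four different ways and the caption would still be true, so you have no need for a complete 20- or 30-molecule overlay. Such an overlay could fail on stacking alone while the sheets matched perfectly well.

Choose corresponding core atoms in the four structures and run XPac on its default settings. Display the matched arrangement, as you intended, and confirm that it is the sheet you mean to draw, with all of that sheet's molecules included. If that holds across the four, give the atoms and settings in your methods and publish the caption as written.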